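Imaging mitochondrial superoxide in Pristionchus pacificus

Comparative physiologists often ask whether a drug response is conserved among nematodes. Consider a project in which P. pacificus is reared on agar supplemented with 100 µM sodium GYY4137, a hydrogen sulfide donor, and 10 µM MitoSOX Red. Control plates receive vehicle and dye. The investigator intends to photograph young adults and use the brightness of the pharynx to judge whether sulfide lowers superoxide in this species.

The weak point is that the probe sits in the same agar as GYY4137, which can quench it. Animals then take up too little working dye and appear almost free of superoxide. Unstained and oxidant-only controls miss this. The evidence is limited and qualitative, the chemistry is unsettled, and other donors need not behave alike.

Begin without animals. Make seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, keeping the planned mixing order and incubation time. Compare color and fluorescence. Since unoxidized dye is dim, repeat the set in buffer with xanthine and xanthine oxidase, and calculate:

Retained signal = (dye with donor − donor alone) / (dye with vehicle − vehicle alone)

A result below one by more than replicate variation makes co-exposure unreliable. For GYY4137, keep treatment apart from staining as follows, piloting the procedure because it has not been validated.

1. Rear synchronized larvae to young adulthood at 20°C on donor or vehicle, without dye.
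2. Make identical donor-free staining plates with 10 µM MitoSOX, calculated over the whole plate volume. Never premix the reagents.
3. Wash the animals three times in M9.
4. Stain in darkness for the shortest period that lifts controls clearly above autofluorescence, since drug effects may fade after withdrawal.
5. Allow one hour on seeded plates lacking both reagents to clear gut dye.
6. Image with fixed settings and measure the terminal pharyngeal bulb in the raw files.

To detect carryover, give some controls a brief donor exposure just before washing. They should match vehicle animals, although this does not exclude interference by internalized donor. Measure membrane potential alongside, because depolarized mitochondria accumulate less probe. Suspect probe failure whenever readings approach background, and confirm any decrease independently, for example with a genetically encoded mitochondrial redox sensor.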